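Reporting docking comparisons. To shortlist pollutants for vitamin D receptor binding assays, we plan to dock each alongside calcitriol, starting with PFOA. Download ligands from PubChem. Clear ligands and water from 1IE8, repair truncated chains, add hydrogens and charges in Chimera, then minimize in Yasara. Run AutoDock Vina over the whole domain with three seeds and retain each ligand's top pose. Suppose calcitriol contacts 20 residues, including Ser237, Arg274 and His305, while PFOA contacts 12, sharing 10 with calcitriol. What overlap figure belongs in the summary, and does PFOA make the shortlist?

Consider what each ligand encounters. The receptor in 1IE8 was crystallized around a vitamin D analogue, so it starts with a formed pocket. Once emptied and minimized, its side chains can relax inward, and it then stays rigid while the ligand explores the whole domain. A ligand finding the cavity too tight could settle in a surface groove, making its contacts an artefact. That would require enough distortion, or poor enough sampling, to exclude it from the pocket. Here calcitriol reaches Ser237, Arg274 and His305, established anchors for its hydroxyl groups at both ends of the cavity. The pocket has therefore survived preparation and the search can find it. With ten of its twelve contacts shared, PFOA occupies substantially the same site.

A real PFOA molecule has a harder journey. It arrives as a hydrated anion, must shed water to enter, and needs a polar partner for its carboxylate, whereas the docked molecule is simply placed inside and scored with a crude treatment of solvation and fluorine. It should be modelled as the carboxylate, since the PubChem entry is the neutral acid. These limitations could substantially misstate affinity, but Arg274 offers a plausible charge partner and the largely hydrophobic cavity has room for the tail. They would undermine a claim of tight binding or antagonism, but a shortlist needs only a plausible fit, with binding left to the assay.

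The summary should state that PFOA shares 10 of calcitriol's 20 contact residues, an overlap of 50% with the natural ligand as reference. It can add that these represent 10 of PFOA's own 12 contacts, or 83%, provided that denominator is explicit. PFOA makes the shortlist as a predicted occupant of the calcitriol pocket, to be tested by competitive binding.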